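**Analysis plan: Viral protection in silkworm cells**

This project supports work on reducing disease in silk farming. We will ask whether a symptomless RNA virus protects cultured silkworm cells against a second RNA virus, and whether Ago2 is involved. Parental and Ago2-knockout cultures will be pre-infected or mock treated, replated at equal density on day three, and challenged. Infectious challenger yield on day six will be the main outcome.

**Cell health will be analysed first.** Removing Ago2 weakens antiviral RNA interference and may turn the symptomless infection into a damaging one. A simple comparison of yields would then count dying cells as protected. Replating cannot prevent later deterioration, and challenge-only cultures cannot reveal harm from a virus they never received.

Additional wells will therefore receive only the first virus, with daily imaging and MTT through day six. Relative viability will be 100 × infected signal / mock signal, calculated separately for each genotype.

**Protection will be reported with viability.** We will calculate log10(challenge-only titre / pre-infected titre) for each replicate and flag values near the detection limit.

**Interpretation is fixed in advance.** If both genotypes remain similarly healthy, reduced protection in the knockout will support a role for Ago2, while retained protection will indicate that it is not essential. If the knockout is less viable, we will claim neither that Ago2 opposes protection nor that it is unnecessary. Any extra suppression will be described as probably reflecting damage.

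This precaution rests on narrow, correlational evidence from mosquito cells. Our additional wells will show whether it applies to silkworm cells.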